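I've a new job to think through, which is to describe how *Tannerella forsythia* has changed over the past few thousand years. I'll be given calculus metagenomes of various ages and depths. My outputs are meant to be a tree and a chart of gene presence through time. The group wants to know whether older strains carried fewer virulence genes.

Before I chart anything, I need to know whose reads these are. Other Tannerella map to this reference, and relatives of *T. serpentiformis* have been misidentified that way, albeit in just one human sample and a few from howler monkeys.

My bigger concern is the closer, widespread *Candidatus* T. abscondita. Its assemblies lack prtH and forsylisin, whereas ancient and modern *T. forsythia* both have them. It might be the supposed ancient lineage with few virulence genes, but that idea rests on an informal overlap of samples. With one reference, I would probably mistake two species for one acquiring genes.

So I'll assemble first, cluster with the rest of the genus at 95% average nucleotide identity, and check the clusters against a tree. Then I'll map each sample twice, once to *T. forsythia* and once with its relatives competing. Many departing reads and fewer mismatches, discounting damage, will tell me to split by species.

I'll check absences against short reads and GC content, and call a change evolution only within a confirmed species.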